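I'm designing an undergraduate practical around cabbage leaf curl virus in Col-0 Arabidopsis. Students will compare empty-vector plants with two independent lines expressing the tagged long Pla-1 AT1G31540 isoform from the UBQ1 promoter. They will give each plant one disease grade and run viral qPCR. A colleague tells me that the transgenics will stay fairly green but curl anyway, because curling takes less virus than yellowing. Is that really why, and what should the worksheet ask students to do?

That explanation is possible, but it has not been demonstrated, so present it as a hypothesis. You can teach the pattern itself plainly. These plants yellow far less and hold at least roughly tenfold less viral DNA through two weeks, yet curl almost like controls.

Change the worksheet to have a yellowing box and a curling box. With one grade, students would mark a green, clearly curled plant as 3 and might decide that the gene had failed.

1. Provide about ten infected plants per line, including the empty-vector line, along with mocks of each.

2. On days 10 and 14, have students fill both boxes using 1 for none, 2 for very mild, 3 for established in two or more leaves, 4 for more widespread, and 5 for severe nearly everywhere.

3. Have them test each symptom against infected controls by Mann–Whitney test.

4. Have them measure viral copies per picogram of DNA from young leaves and apices, then divide control load by transgenic load.

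If both lines show less virus and less yellowing, give full credit for concluding that the gene confers partial resistance.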